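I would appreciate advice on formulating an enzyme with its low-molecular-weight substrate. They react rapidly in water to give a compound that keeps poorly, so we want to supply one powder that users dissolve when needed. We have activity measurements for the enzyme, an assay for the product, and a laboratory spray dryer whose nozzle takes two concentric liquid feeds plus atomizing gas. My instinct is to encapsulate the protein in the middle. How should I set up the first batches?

Begin the other way around, with substrate in the middle and enzyme surrounding it. Encapsulation addresses protein damage, but with a fast reaction the larger loss may be conversion before the droplet dries. Bulky proteins tend to collect at the surface, which hardens first, while small molecules can move into the still-liquid interior. Placing enzyme there probably gives it the longest opportunity to spend your substrate.

For a first attempt, use 3% maltodextrin in each feed, flows of 2.5 mL/min each, a 120 °C inlet, and an outlet no higher than 50 °C.

Make the reverse arrangement too, since support for this rule comes only from alliinase and alliin, where the penalty is roughly a fifth or more. Slow reactions, similarly sized reactants, or a surface-sensitive enzyme could erase the advantage.

As a benchmark, dry each reactant alone and blend them at matching loadings. Rehydrate all three preparations, let conversion finish, and measure product. Add fresh enzyme to any that underperform. An increase means active enzyme was limiting, while no increase points to substrate already lost. Choose the arrangement closest to the benchmark and package it against humidity.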